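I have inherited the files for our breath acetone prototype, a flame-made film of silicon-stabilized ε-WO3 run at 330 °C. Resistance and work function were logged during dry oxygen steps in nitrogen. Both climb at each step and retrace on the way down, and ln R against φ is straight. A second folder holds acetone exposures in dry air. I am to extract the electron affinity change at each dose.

I'll fit the oxygen line and take m_ref from its gradient, 1/(m_ref·kT), using 52 meV for kT. Is there any reason to distrust it? I would hesitate with undoped, flame-made γ-WO3, whose oxygen curve can double back, perhaps because oxygen sticks as molecules. But mine is the silicon-stabilized ε phase, and its response is reversible and straight, so the reference stands.

Each dose then gets Δχ = Δφ − m_ref·kT·ln(R/R_air). That assumes an unchanged bulk, so I'll want any residual to exceed probe noise and have spectroscopic support before I firmly call it affinity.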